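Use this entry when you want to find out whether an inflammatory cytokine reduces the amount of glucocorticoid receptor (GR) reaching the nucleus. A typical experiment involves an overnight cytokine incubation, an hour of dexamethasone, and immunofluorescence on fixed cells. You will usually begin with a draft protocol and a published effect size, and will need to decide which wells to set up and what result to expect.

1. List the medium contents before and during steroid challenge, for your protocol and the published one. "Sustained" treatment may include both phases, and effect sizes transfer only between matching schedules.
2. Add cytokine again with the steroid. A routine change into steroid-only medium can hide inhibition. For 5 ng/mL IL-1β and 10 nM dexamethasone, expect roughly 30% less nuclear GR with continuous exposure and little change after washout.
3. Run steroid-only, pretreatment-only, co-treatment-only and continuous arms, plus vehicle and cytokine-only controls. Change all media identically so that handling cannot explain differences.
4. Set steroid-only nuclear intensity to 100 in each independent experiment. Calculate (continuous − pretreatment only) − (co-treatment only − steroid only), because a negative value reveals more than additive inhibition.
5. Measure cytoplasmic and total GR, since receptor loss can resemble impaired transport.
6. Confirm decreases by immunoblotting fractions, titrating cytokine and blocking its receptor. Test several genes, since FKBP51 induction can fall while GILZ is spared.
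7. Vary the washout interval if persistence matters. These expectations rest on one lung line, and other cytokines may leave lasting effects.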